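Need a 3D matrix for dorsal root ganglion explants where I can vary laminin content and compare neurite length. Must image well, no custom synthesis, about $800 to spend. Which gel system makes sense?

I'd use rat tail collagen I at a fixed 1.5 mg/mL, with purified mouse laminin-111 mixed in. DRG explants grow well in collagen, it has essentially no laminin background, and thin gels image well by phase contrast or confocal. Allow roughly $200 to $300 for collagen, $250 to $350 for 1 mg of laminin and the rest for glass-bottom dishes, checking current prices.

1. Compare 0, 10, 50 and 100 µg/mL laminin. The response may plateau or reverse, so the low doses matter.
2. Thaw the laminin slowly at 4°C. Neutralise the collagen on ice with 10x medium and NaOH, then add laminin, topping up with its buffer so every gel has the same collagen concentration.
3. Set a 30 µL base layer in a 10 mm glass well, then add the trimmed ganglion in another 50 µL. The base discourages neurites from running along the glass.
4. Gel for 30 to 45 minutes at 37°C, then add Neurobasal with B-27 and NGF. About 10 ng/mL is a good start for embryonic or neonatal ganglia, since maximal stimulation can mask a matrix effect.
5. Fix at 48 to 72 hours, or later for adult tissue, stain for βIII-tubulin and take tiled z-stacks at 10x. Measure radial outgrowth from the explant edge.

Aim for six to eight ganglia per condition from at least three animals, spreading each animal's ganglia across all doses and matching spinal levels. Laminin is largely trapped rather than bound, so immunostain cell-free gels after a few days in medium to check retention.

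If you need a background with no adhesion sites, low-melting agarose is cheap and clear, but outgrowth is poorer and laminin needs coupling to stay put. A commercial PEG kit is better for controlling stiffness independently, though it would stretch your budget. Matrigel makes a useful positive control if you can borrow some, but it is already more than half laminin, so it won't work as your base gel.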